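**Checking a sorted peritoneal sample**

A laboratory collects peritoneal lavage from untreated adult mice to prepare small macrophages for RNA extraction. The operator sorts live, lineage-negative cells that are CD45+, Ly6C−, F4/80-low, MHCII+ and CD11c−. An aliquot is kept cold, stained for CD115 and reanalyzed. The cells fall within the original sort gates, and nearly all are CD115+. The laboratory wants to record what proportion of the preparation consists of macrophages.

The CD115+ proportion can be recorded directly as the macrophage proportion. Gate live singlets in the reanalyzed aliquot, set the CD115 boundary with a fluorescence-minus-one control, and divide the positive count by the total live singlet count. List the few CD115− cells as unassigned, since they may be contaminants or cells that have lost surface CD115.

CD115 does become an unreliable guide when an F4/80-low MHCII+ peritoneal sample includes cells that also express CD11c. Those double-positive cells comprise both monocyte-derived macrophages and apparent conventional dendritic cells, and intracellular RELMα is needed to divide them.

This preparation, however, was sorted as CD11c−, and reanalysis confirms that it stayed within that gate. The mixed subset is therefore absent. In resting mice, CD115+ CD11c− cells in this compartment are replenished in a CCR2-dependent manner and count as macrophages whether or not they contain RELMα. An intracellular stain would consume cells without altering any assignment. The laboratory should note the purity, describe the sample as CD11c− small macrophages, and proceed with the extraction.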